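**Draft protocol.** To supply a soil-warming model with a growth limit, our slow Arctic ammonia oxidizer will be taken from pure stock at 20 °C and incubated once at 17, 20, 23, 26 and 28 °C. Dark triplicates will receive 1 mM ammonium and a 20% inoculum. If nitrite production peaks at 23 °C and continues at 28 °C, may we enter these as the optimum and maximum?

**Comments.** The draft infers long-term persistence from about two generations. Populations can function for a while under conditions that eventually stop them, probably because injury accumulates. Here, cells raised at 20 °C could make warm treatments look habitable, and the model would overstate heat tolerance.

Such an oxidizer can be fastest initially at an unsustainable temperature, and still be slowing after two passages. The limit could be several degrees too high, but evidence from one strain gives no correction factor. Please amend as follows.

1. Continue each temperature for at least three passages, transferring 20% at 600–700 µM nitrite.
2. Reject those that stall, or whose rate or final nitrite keeps falling against 20 °C.
3. Allow a year if the model also needs cold rates.
4. Enter the fastest stable temperature as the optimum and the warmest stable one as the limit, even if they coincide.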